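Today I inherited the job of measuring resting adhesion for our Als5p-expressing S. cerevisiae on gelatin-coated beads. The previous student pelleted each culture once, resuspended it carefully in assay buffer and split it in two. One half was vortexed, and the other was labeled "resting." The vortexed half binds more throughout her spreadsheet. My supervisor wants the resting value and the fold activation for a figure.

The "resting" cells went through a centrifuge. Als5p is force-activated, and one spin with careful resuspension can lift binding to somewhere between one and a half and two times its original level. Such cells still respond to vortexing, so the spreadsheet could look convincing while overstating the baseline and understating activation.

I will regrow the strain in synthetic medium containing 50 mM MES at pH 5.5, so that no exchange is needed. After checking density on a throwaway sample, I will slowly pipette 1 mL portions straight from the swirled flask. Each gets one bead per ten cells and exactly ten minutes at 170 rpm, since longer shaking activates cells too. I will count bound cells as before.

That gives my resting value. In the same medium I will also test spun cells, with and without a minute of vortexing at 2,500 rpm, in triplicate from two cultures. Dividing each by the resting value gives total activation and the pelleting artifact, respectively. The artifact's size is poorly established across strains and spins, so I cannot simply rescale her numbers.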